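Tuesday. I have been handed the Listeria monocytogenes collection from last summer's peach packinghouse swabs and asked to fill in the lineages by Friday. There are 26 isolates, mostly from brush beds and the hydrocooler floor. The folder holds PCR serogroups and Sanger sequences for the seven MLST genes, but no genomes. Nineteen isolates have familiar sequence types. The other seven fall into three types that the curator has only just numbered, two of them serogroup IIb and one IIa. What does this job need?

Above all, I need to place any new type without a close relative on a sequence tree before I give it a lineage. It would be quick to enter I for IIb and II for IIa, but that conversion assumes lineages III and IV have been excluded, and the PCR cannot exclude them. Some lineage III strains have ORF2819, the gene behind a IIb call. Since lineage III can be common where fruit is packed, I could be filing a real part of this population under the wrong name. Rerunning the gels would not help, because the gene really is there.

So this is my order of work.

First, I will look up the lineages of the nineteen familiar isolates. They need no tree.

Next, I will compare the three new profiles with known ones. A type that shares six of seven alleles with a member of an established clonal complex joins it and normally takes its lineage. A type that differs from everything at two or more loci is a singleton and needs placing.

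For singletons I would prefer core-genome MLST allele differences, but the Sanger data are a standard alternative. I will concatenate the seven genes in a fixed order, align them with references from lineages I, II, III and IV, and build a bootstrapped neighbor-joining tree. Each type gets the lineage it clearly clusters with. If support is poor or the genes disagree, I will request a genome, even if that means missing Friday.

Then I will check against the serogroups. The tree wins any conflict, and the PCR pattern stays in its own column with no serotype inferred.

Meanwhile, the pending IIb rows will read "PCR serogroup IIb, novel ST, lineage unconfirmed (I or III possible)." I must not assume III either. Novelty proves nothing, IIb usually is lineage I, and the mismatch rate is poorly known.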